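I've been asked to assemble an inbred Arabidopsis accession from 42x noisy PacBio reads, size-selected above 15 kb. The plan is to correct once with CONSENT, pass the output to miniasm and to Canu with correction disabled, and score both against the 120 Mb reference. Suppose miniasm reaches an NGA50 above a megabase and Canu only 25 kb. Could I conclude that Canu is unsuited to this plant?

Identical input looks fair, but it means that one contestant runs with its first stage replaced. A program's later stages are built around what its earlier ones deliver. A substitute can leave flaws that those stages won't accept, even though a more tolerant program gets along with them.

Here the substitute is CONSENT, and its leftover errors probably fall foul of Canu's overlap and trimming filters, although that explanation is untested. A good miniasm assembly would show only that the reads suit miniasm. I'd be blaming Canu for the failure of a pairing.

And this pairing can fail badly. On genomes around 100 Mb, replacing Canu's correction with CONSENT can reduce NGA50 some 13- to 30-fold, and with real reads a third of the assembly can vanish. So 25 kb would say little about what Canu can do.

I'll give Canu the raw reads before touching any parameters. It may still lose, and a simulation can't settle that, since simulations can flatter it. Correction can also break up miniasm assemblies, so I'll run miniasm both on corrected reads and on raw reads followed by polishing. Then I'll rank the three complete pipelines on NGA50, misassemblies and base accuracy, checking that total length and length in contigs over 50 kb both approach 120 Mb.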